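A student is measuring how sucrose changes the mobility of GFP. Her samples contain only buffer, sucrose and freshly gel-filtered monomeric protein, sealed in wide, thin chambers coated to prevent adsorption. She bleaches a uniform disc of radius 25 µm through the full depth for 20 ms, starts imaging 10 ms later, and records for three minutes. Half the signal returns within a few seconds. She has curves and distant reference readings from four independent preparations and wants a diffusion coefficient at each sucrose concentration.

A recovery curve adds together every fluorescent population present. If a few percent of molecules move slowly, they bleach disproportionately and can lower a one-component D although the majority moves as before. Whether free GFP has such a pool in nuclei is disputed and has to be checked in the cells concerned. Here, however, purified monomer sits in a uniform liquid with nothing to bind or trap it. The ordinary one-component formula is appropriate, and it follows in six steps.

1. A single freely diffusing species obeys ∂c/∂t = D∇²c once the laser is off. The bleach spans the chamber's depth, so only two dimensions matter, and the distant walls can be ignored.

2. Bleaching and the delay together take 30 ms, against seconds for recovery. Little movement occurs in that interval, so the starting state is a sharp, dark disc of radius w.

3. Solving from that state and averaging over the disc gives the recovered fraction, R(t) = exp(−2τ/t)[I₀(2τ/t) + I₁(2τ/t)]. Here τ = w²/(4D), and I₀ and I₁ are modified Bessel functions.

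4. The recorded signal also contains background and fading caused by imaging. Subtract the background, divide by the background-subtracted reference, and scale the pre-bleach value to one. The result should follow F(t) = F₀ + (F∞ − F₀)R(t), where F₀ is the starting level and F∞ is the plateau.

5. Fit F₀, F∞ and τ by least squares, then calculate D = w²/(4τ) with w = 25 µm. As with any fit, confirm that the residuals scatter around zero, including in the first frames. The plateau should lie near one.

6. Repeat at each sucrose concentration and resample the independent preparations to obtain confidence intervals.

The student can report one D per solution and read a decrease as slower diffusion of the protein.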